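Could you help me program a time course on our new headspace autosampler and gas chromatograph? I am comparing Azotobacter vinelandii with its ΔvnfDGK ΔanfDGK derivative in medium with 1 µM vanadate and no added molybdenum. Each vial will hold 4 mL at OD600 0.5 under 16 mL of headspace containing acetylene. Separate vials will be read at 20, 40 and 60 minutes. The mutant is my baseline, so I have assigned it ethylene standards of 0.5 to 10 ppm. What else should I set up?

Change those standards first, because your mutant may produce as much ethylene as its parent. It accumulates NifDK and retains the genes for making the vanadium cofactor, FeV-co, which NifDK plausibly accepts. Treating it as a baseline could underestimate its output ten- to a hundredfold.

1. Calibrate both strains alike. Headspace ppm ≈ 25 × rate × OD600 × culture mL × minutes / headspace mL. A planning rate of 1.8 nmol/min/mL at OD600 1 predicts about 110 to 340 ppm across your time course. Extend the standards to 500 ppm and adjust after a pilot.

2. Strip Mo from the medium, since clean preparation still leaves a few nanomolar. Incubate Mo-starved cells in it for an hour, centrifuge, filter and store it in polypropylene.

3. Exhaust cellular stores through at least three passages with ammonium and no added Mo. Wash, then derepress at OD600 0.3 for about eight hours.

4. Plan for about 0.6% ethane relative to ethylene in both strains, and do not insist on 2–3%. Start with 50 µL injections for ethylene and 500 µL for ethane, using Porapak N at 60°C. Verify that the autosampler method detects 0.3%, about 0.3 ppm at your first time point.

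5. Use cell-free vials as the baseline. Add a Mo-depleted ΔnifDK culture to show activity without NifDK, and Mo-replete cultures, which will need standards reaching about 3,000 ppm.

6. Before suspecting contamination, confirm the deletions by PCR and immunoblot for NifDK, VnfK and VnfG.

7. Measure cellular Mo by ICP-MS, aiming below 0.7 pmol per mL at OD600 1. Multiply by 0.2 nmol ethylene/min per pmol to estimate how much activity residual Mo could explain.

Ethane alone will not tell you which protein is working. The evidence behind these expectations is limited, and FeV-co insertion is an inference. Testing it would take a vanadium-free control and analysis of purified NifDK.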